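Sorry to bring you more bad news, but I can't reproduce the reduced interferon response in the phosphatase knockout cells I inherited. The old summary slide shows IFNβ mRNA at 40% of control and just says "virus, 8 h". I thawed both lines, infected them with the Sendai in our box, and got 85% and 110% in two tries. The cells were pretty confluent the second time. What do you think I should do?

No need to apologise. I'd find out what the original experiment was, then do one careful comparison. Ask whoever made the slide, or check their notebook and qPCR files, for the virus, strain, dose, clone and number of repeats.

Different conditions are my best bet. The virus may not have been Sendai, and a strong Sendai dose can saturate the response and hide a partial defect. Check your strain too: in mouse fibroblasts at least, wild-type Sendai can miss partial defects that show with strains lacking the C or V interferon antagonist. Confluence could have affected your second run, but wouldn't explain the first. Meanwhile, confirm the knockout by blot or genotyping, since inherited lines get mixed up and unedited cells can overtake a pool.

Then seed both lines to reach about 70% confluence, and test mock plus your usual dose and 10- and 100-fold dilutions at 4 and 8 hours. Measure IFNB1, IFIT1 and IL6 (NF-κB can fail while interferon holds up), plus Sendai RNA to check that infection is comparable. Include the original virus if you identify it, or otherwise C- or V-deficient Sendai or transfected in vitro-transcribed dsRNA, and do three independent runs.

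If a defect appears, check that restoring the phosphatase rescues it. If not, try the earliest frozen vial or a fresh knockout pool, as cells can adapt. If that is also negative across stimuli, I'd record it as not reproducible and move on. One poorly documented slide isn't strong evidence, and your results may simply be right.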